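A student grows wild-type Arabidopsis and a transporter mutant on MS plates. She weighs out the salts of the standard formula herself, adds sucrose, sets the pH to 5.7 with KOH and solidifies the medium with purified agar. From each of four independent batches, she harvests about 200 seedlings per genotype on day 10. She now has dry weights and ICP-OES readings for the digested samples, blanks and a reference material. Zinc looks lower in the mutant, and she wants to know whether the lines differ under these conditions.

**Question 1. Could an unrecognised ingredient in the MS explain the lower zinc?**

That concern arises with commercial premixes, which can contain citrate although the standard formula has none. Citrate binds metals, and at about 50 µM it can lower seedling iron and bring out zinc differences between genotypes, though the evidence for this is slim. This student weighed the standard salts herself, and none of her additions supplies citrate. The cause is absent, so she can analyse her readings in the ordinary way without growing anything again.

**Question 2. How should she get from the readings to a comparison?**

She first checks that the blanks are low, the samples lie within the calibration range and the reference material gives acceptable recovery. She then subtracts the blank from each reading, multiplies by the digest volume and any dilution factor, and divides by dry weight. Readings in µg per litre, volumes in litres and weights in grams give zinc in µg per gram.

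Next, she divides the mutant value by the wild-type value within each batch. This gives four ratios, because each pool counts once however many seedlings it holds. She takes their natural logarithms and finds the mean and standard deviation, s. With four batches, the 95% confidence interval is the mean ± 3.18 × s/√4. Exponentiating the mean and both limits returns them to the ratio scale.

**Question 3. What may she conclude?**

If the whole interval lies below 1, she can report a lower zinc concentration in the mutant at day 10 on standard MS. If it includes 1, she has not established a difference, and its width shows how large a difference remains plausible. Her report should give the recipe, seedling age and replication. The conclusion applies to those conditions, since older or soil-grown plants may behave differently.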